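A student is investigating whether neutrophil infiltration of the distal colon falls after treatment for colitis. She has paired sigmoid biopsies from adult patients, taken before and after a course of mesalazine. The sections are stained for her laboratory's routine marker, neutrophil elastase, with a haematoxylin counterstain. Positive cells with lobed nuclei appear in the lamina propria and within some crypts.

1. Most people would begin by counting the stained cells. Is that appropriate?

Yes. Count them blind, including those within crypts, normalise to the amount of tissue examined, and compare each patient's paired values.

2. When does a standard neutrophil marker also label colonocytes?

In mice, distal colonocytes strongly express Ly6G even without inflammation, making an independent marker and epithelial exclusion necessary.

3. Does that affect these biopsies?

It does not. They come from humans, who have no direct Ly6G orthologue, and her elastase stain can be read as usual.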